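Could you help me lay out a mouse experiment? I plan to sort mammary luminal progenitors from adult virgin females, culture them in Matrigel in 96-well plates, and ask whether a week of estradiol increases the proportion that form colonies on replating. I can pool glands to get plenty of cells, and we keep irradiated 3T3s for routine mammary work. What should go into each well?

The customary choice is to add 3T3s to every gel, but support cells that stimulate a culture can obscure the treatment. With normal human breast luminal progenitors, they push colony-forming frequency up so that estradiol contributes only slightly, whereas densely seeded progenitors alone respond about twofold. That is a human result, and labs disagree about it, so test it in your mice.

Divide one pooled sort into wells with no feeders and wells with 200,000, borrowing the human density of 50,000 progenitors for both. After seven days in phenol red-free conditions, give each set vehicle or 10 nM estradiol for seven more. Replate identically, with feeders, and count colonies per epithelial cell plated. If co-culture lifts the controls and narrows the fold change, it is masking the hormone.

Don't write off a preparation just because Pgr and Tff1 stay level. Try reading Pgr, Greb1, H19 and Esr1 together in spare gels, estrogen-depleted for 48 hours and then treated for 24, possibly adding day seven.

Make the dense, progenitor-only wells your main experiment.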